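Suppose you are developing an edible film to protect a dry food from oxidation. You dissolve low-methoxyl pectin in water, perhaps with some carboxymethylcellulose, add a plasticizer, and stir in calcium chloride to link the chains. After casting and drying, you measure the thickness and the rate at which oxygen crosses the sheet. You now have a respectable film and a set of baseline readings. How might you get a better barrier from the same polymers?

Use calcium propionate or calcium acetate in place of the chloride, mole for mole. For every 111 milligrams of anhydrous chloride, weigh out 186 of anhydrous propionate or 176 of acetate monohydrate.

Why should the anion matter? Calcium bridges charged carboxyl groups, and the charged fraction is approximately 1/(1 + 10^(pKa − pH)). Pectin's pKa is about 3.5, and that is just where chloride tends to leave your mixture. You have added a crosslinker while leaving half its partners protonated. Acetate and propionate are weak bases, so they take you to pH 4.4–4.8, where roughly nine groups in ten are charged. That is probably why less oxygen gets through, although the role of pH has not been isolated.

Keep your expectations measured. A mixture already buffered near pH 5 has less to gain, glycerol and moisture weaken the barrier, and water vapor will still pass readily. Findings also vary among laboratories. So run your own replicated chloride controls at the intended humidity, and multiply permeance by thickness before judging the difference.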